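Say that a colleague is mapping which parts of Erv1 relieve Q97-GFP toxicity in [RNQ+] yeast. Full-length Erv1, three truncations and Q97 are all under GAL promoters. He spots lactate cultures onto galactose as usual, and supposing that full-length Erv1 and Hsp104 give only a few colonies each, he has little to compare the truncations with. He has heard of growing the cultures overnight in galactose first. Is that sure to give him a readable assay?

Yes. With Erv1 or Hsp104 co-induced alongside Q97-GFP, overnight galactose preculture gives uniform growth, while inactive candidates still fail. Direct spotting gives only scattered colonies even with these working suppressors, so his first attempt could make a functional truncation look dead. He should repeat it as follows.

1. Transform one [RNQ+] stock afresh with Q97-GFP plus full-length Erv1, each truncation, Hsp104 or empty vector. Strains with different histories may differ in Rnq1 aggregation, which affects resistance to Q97.
2. Grow them at 30°C in selective minimal medium containing 0.67% yeast nitrogen base and 2% lactate.
3. Move part of every culture, including the vector, into 2% galactose overnight, and leave the remainder in lactate. He should not extend this to days of passaging, because soluble Rnq1 rises in galactose even in wild-type cells.
4. Equalize the densities and spot tenfold dilutions on galactose, with a glucose plate to show loading.
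5. Score a truncation as active if its preinduced spots outgrow the preinduced vector. If he also spots the lactate portions, he should count their colonies against the directly spotted vector. Such colonies appear only with certain genes and should not be written off as escapers.
6. Retransform the active constructs to confirm them, and verify that the rescued cells still express Q97. Before calling a deleted region necessary, he should make sure that the failing truncation is actually produced, as in any domain map.

Why the preculture works is unsettled, and it might enrich cells that make less Q97, so a full spot does not measure the share of starting cells that were protected. His map only requires knowing which constructs rescue. He should build it from the preinduced plates, judging each truncation against full-length Erv1 and empty vector.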